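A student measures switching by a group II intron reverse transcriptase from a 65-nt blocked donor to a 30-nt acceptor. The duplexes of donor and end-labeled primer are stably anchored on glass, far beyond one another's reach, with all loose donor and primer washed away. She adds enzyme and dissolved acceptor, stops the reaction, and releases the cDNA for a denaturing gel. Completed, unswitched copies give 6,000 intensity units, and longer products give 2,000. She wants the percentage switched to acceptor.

1. When can a product of the expected size lack acceptor?

This can happen when the enzyme reaches a second donor, entering internally or at its blocked end, or when free primer initiates at template ends. Sequencing then establishes the acceptor-containing share.

2. Are those routes open here?

No. The anchored donors cannot meet, and no loose donor or primer remains. The acceptor is the only other template within reach, so ordinary band counting applies.

3. What percentage switched?

She divides longer-product intensity by total completed signal: 100 × 2,000 / (6,000 + 2,000) = 25%.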